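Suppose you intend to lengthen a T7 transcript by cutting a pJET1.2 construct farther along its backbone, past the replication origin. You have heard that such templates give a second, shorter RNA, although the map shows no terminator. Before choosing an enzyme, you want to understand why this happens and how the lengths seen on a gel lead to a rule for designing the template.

Measure all distances from the transcription start. Let the origin begin at A, let the extra endpoint within it be S, and let the cut be at L.

When L exceeds S, there are two products, of lengths L and S, with roughly half of the transcripts ending at S. The origin DNA determines that endpoint: move it d bases downstream and the short RNA becomes S + d long. A terminator-like sequence may release the polymerase, while RNA cleavage is a less likely explanation.

Either way, two different cuts beyond the origin give different run-off lengths but the same S. A cut just before A removes that band and gives a slightly shorter run-off. To test your construct, transcribe those three templates side by side, treat with DNase and compare them on a denaturing gel.

The design rule is therefore L < A. If you need a longer RNA, first try adding enough insert that L < A + d, or use an origin-free template. Check that RNA for new stops, and gel-purify the full-length product if redesign is impossible.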